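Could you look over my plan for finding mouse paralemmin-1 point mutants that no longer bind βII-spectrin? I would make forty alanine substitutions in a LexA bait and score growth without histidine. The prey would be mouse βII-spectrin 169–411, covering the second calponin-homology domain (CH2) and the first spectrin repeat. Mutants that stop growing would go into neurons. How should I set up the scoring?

Change the prey before you score any mutants. With wild-type paralemmin-1, 169–411 gives only a weak signal, so a modest loss of binding could look like a complete one. Although that prey is cut neatly at a domain boundary, it retains the first helix of CH2, which suppresses the signal. Starting at residue 185 removes the helix and gives a strong signal.

1. Clone 185–411, and run it beside 169–411 against wild-type bait and empty LexA vector. The cut prey is usable only if it stays negative with empty vector.
2. Blot for both preys, and for the mutant baits, so that missing protein is not scored as lost binding.
3. Spot each bait with 185–411 on 0, 1, 2, 5, 10, 20, 50, 100 and 200 mM 3-aminotriazole. Without this inhibitor, weakened mutants can look like wild type.

Take forward the well-expressed mutants that lose the most growth with 185–411. Assay their function in neurons separately, since paralemmin-1 lacking exon 8 is negative in yeast yet joins and remodels the spectrin lattice when overexpressed.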